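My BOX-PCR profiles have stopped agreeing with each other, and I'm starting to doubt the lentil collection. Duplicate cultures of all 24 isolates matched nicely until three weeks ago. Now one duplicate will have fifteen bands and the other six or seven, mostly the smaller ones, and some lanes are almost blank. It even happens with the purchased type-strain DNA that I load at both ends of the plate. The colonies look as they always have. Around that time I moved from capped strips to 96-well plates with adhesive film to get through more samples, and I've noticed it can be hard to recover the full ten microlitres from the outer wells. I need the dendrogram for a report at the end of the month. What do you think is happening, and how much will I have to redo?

This is almost certainly evaporation under the film, and your collection is probably fine. Losing water from a 10 µL reaction concentrates the salts, so large bands drop out or the reaction fails. The purchased DNA is failing too, which points away from your cultures.

To confirm it, put one master mix containing type-strain DNA into corner, edge and centre wells, and run the same mix in capped strips. Low volumes and poor profiles at the edges would settle it. If the whole plate fails, check its fit in the block. If strips fail too, check the heated lid and try fresh polymerase and primer.

With your deadline, I'd go straight back to strips, since 48 reactions plus controls is only a run or two. If you return to plates later, use 20 to 25 µL, caps or a heat seal, a lid at about 105 °C, and water in the outer wells.

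Redo every PCR run since the switch, including the decent-looking ones, because missing bands create false differences. Your existing DNA should be fine, and the earlier profiles remain valid. Even so, I'd run all 24 in duplicate from one master mix under identical gel conditions, with a ladder every eight lanes or so. Allow two or three days, and use the similarity between duplicates to set your cutoff for calling isolates different.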